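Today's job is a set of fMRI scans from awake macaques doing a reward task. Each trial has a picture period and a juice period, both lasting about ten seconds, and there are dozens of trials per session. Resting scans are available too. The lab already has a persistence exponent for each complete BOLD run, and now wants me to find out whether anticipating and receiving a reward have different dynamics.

A hasty analysis would credit reward with raising the exponent, when merely joining short task segments generally moves it up towards segmented rest. I can't assume that carries over to monkeys, so I'll measure the shift. I'll join equal, onset-aligned segments for each period and build an equally long reference from shuffled resting segments of the same size. Then I'll apply detrended fluctuation analysis over one shared, straight range of small scales. My conclusions will come from comparing those three series within each region, since global means can hide effects.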